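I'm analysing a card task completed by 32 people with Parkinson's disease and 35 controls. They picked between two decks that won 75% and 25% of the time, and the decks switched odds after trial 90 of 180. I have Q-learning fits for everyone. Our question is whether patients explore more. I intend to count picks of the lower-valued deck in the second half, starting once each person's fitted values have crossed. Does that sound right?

Counting lower-valued picks is customary, but after your switch it mostly counts returns to the previously preferred deck. Stronger habit would raise that score with no extra exploration. Starting at the crossover won't protect you, as habit can linger dozens of trials longer.

First, compare groups on the plateau before trial 90, when habit and value point the same way. Greater general randomness should appear there too. Next, split second-half lower-valued picks by deck, dividing each count by the trials on which that deck was valued lower, and report those totals. An excess solely on the earlier favourite suggests habit or slow relearning.

Then refit all trials using P(old) = logistic(βΔQ + κΔH), with old-minus-new differences. Each deck's H starts at zero and moves a fitted fraction η towards 1 when picked and towards 0 otherwise. Cross-validate hierarchical versions in which groups differ in choice consistency β, habit κ or learning rates.

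This approach hasn't been validated as a correction, so try it on simulated habit-only and randomness-only group differences using your schedule. If it confuses them, report a "lower-value choice rate" with both readings.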